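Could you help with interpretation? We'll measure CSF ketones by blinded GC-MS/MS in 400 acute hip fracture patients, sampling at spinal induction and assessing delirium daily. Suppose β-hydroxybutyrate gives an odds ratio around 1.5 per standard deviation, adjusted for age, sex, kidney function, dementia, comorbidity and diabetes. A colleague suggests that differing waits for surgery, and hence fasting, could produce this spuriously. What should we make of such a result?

Fasting is a reasonable concern because it raises blood β-hydroxybutyrate, CSF concentrations follow, and surgical delay can accompany delirium. The question is whether that chain is strong enough.

An odds ratio of 1.5 per standard deviation corresponds roughly to a 0.4 standard deviation difference in ketones between groups. If waiting time correlated with ketones at an illustrative 0.3, patients with delirium would need to have waited about 1.3 standard deviations longer to explain everything. That is a very large separation. A more plausible difference of 0.3 to 0.5 would explain about a quarter to two fifths. Waiting time also differs from fasting time, since patients facing long delays are usually fed, and nearly everyone fasts before induction. Adding waiting time and, where recorded, hours since last caloric intake to the model would check this directly.

Timing matters separately, because patients already delirious at sampling may have eaten less. Examining those who develop delirium only afterwards addresses that possibility.

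The result would best be read as a real, modest association between CSF β-hydroxybutyrate and delirium. Differing waits might weaken it on adjustment but are unlikely to account for it entirely. It would not establish that ketones cause delirium or that the metabolic change originates in the brain.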